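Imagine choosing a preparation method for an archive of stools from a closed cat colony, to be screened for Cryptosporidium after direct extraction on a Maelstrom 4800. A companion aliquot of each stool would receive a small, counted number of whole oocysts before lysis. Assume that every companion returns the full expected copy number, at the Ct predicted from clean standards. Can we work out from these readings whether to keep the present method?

A parasite's Ct depends on how much DNA survives extraction and how freely that DNA amplifies. Assuming doubling each cycle,

observed Ct − expected Ct = log2(1/R) + D,

where R is the fraction recovered and D is the delay from inhibitors.

Direct extracts of cat feces on this instrument can have a D near six, which makes negatives unreliable. When a DNA spike shows a delay above three, the response is a paired pilot, washing 100 mg in 1 mL of 2:1 chloroform:methanol and extracting the dried solids. That typically lowers D by three to four.

In this archive, though, whole oocysts enter at a low dose before lysis, so they experience both terms. They are fully recovered, giving R = 1, and they amplify on time, making the left side zero. D must then be zero too, within assay scatter. Whether a wash finds extra positives by improving recovery or by easing inhibition, there is no shortfall here for it to repair.

Keep extracting directly, run the usual blanks, and score the undosed aliquots as they read.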